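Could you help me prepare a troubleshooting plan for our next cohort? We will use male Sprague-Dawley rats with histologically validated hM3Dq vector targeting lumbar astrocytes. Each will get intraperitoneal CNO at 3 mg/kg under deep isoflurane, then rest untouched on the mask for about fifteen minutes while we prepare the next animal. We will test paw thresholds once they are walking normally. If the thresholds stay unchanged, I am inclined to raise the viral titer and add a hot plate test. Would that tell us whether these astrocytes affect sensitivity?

Change how you give the CNO before you change the virus. Under the conditions you describe, expect unchanged mechanical thresholds even with a working receptor. Male rats become hypersensitive when they receive this dose awake, but not when they receive it lying untouched under deep isoflurane that continues for just 10–15 minutes. Being fully awake at testing does not bring the effect back, and neither does anesthetizing all groups alike.

Here is the plan I would follow.

1. Habituate the rats to handling, injection restraint and the testing chambers, then collect baseline von Frey thresholds. Keep the tester unaware of group assignments.

2. Give CNO at 3 mg/kg intraperitoneally to awake rats and return them straight to a cage where they can move freely. This is the change that matters most.

3. Give the same CNO dose to control-vector rats, so that you can separate receptor activation from effects of the drug or the injection.

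4. Measure mechanical thresholds at about 1.5, 4.5, 24 and 48 hours. Expect hypersensitivity in the DREADD group that resolves by about two days.

5. Leave out the hot plate. Heat thresholds stay the same even after awake dosing, so that test would only add another null.

6. If you have a reason to retain the mask, or need to explain a null obtained with it, run a small pilot with four groups. Dose DREADD and control-vector rats either awake or under your exact anesthetic routine, and compare changes from baseline at about 1.5 and 4.5 hours. A DREADD-specific drop confined to the awake animals identifies the dosing conditions as the problem. If the awake animals also fail to respond, check expression, injection placement and the CNO stock.

Since nothing in your injection requires anesthesia, keep the current titer and dose the next cohort awake.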